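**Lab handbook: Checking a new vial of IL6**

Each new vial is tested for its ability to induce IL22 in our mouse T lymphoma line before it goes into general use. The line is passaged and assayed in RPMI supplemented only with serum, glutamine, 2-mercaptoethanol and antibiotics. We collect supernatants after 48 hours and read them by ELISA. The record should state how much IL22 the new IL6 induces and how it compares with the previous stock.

Use an ordinary vehicle comparison. Extra arms are needed when lymphocytes are maintained with IL7, which can amplify IL6-induced IL22 without raising the baseline and so escape subtraction. This line receives no IL7 during passage or assay, so there is none to wash out.

1. Seed equal numbers of cells from one healthy flask in their normal medium, so that both stocks act on the same population.
2. Add each stock at 1, 10 and 50 ng/ml in quadruplicate. The lower doses matter because saturation can conceal lost potency.
3. Include vehicle wells with matching carrier protein to establish background secretion.
4. Harvest at 48 hours and count viable cells, since unequal cell numbers can change the IL22 concentration.
5. Read all samples against the same ELISA standards, so that calibration differences do not affect the comparison.
6. Subtract mean vehicle IL22 from the mean at each dose. IL6 is the only added cytokine, so record this difference as its effect.
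7. Compare the two curves, and release the vial if they agree within the assay's usual variation.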